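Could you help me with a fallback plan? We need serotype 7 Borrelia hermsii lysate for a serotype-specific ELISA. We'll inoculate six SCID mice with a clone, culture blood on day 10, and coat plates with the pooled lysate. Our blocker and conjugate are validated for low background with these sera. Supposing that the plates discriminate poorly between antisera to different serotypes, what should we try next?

The usual suspect would be poor blocking, but your validation covers that. I would turn to the ten days in which a clone multiplies unobserved and is trusted to stay uniform because nothing selects against it. Selection decides which cells survive. Variants that arise by themselves keep arising without it, and simply share the population with their parent.

Your mice can't clear serotype 7, but gene conversion will still put other variable major proteins (Vmps) on some of its descendants. Those would coat the wells too, and could bind antisera to other serotypes. Antigens common to all serotypes may also contribute, but you risk blaming good sera for an impure coating, and repeating the same preparation is unlikely to help.

Plan on most day-10 SCID cultures being mixtures that ordinary typing can see. This rests on little evidence, it is more than switching rates predict for reasons unknown, and its effect on an ELISA hasn't been measured. So keep inoculum DNA and an aliquot of every culture. Amplify the vmp expression locus from each, and run digested and undigested products next to the inoculum's. Once partial digestion is excluded, extra bands, or fragments adding up to more than the amplicon, point to a mixture.

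If few cultures pass, harvest earlier with minimal outgrowth, or reclone by limiting dilution and retype. Should clean lysate still discriminate poorly, use recombinant Vmp. Better still, move the harvest forward now. Try day 3, but confirm it with serial samples, since the evidence for that day comes from mice with normal immunity.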